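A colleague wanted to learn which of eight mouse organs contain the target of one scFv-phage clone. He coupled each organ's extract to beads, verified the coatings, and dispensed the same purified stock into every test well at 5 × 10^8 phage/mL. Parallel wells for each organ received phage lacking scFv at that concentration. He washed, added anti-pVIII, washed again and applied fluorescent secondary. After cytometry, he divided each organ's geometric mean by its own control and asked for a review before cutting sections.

Keep the protocol as it stands and proceed to the sections. Washing before the primary is appropriate for this design.

That order becomes a concern when many untitred supernatants are judged against one threshold. Wells with more phage can then accumulate more nonspecific staining and pass as binders. In such screens, adding anti-pVIII before removing free phage can even out the background, probably through competition for antibody.

In this experiment, every test well received one stock at 5 × 10^8 phage/mL, and the controls matched it. Differences between organs therefore cannot come from differences in phage input. Some extracts may be stickier than others, but he has allowed for that by giving each its own control. Repeating the work with free phage present would address no existing problem and might weaken real signals.

He should cut sections from the organs with clearly raised ratios, include a low-ratio organ for comparison, and stain with both clone and control phage. The ratios are only a guide to distribution, because extraction and coupling affect how much antigen reaches the beads.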